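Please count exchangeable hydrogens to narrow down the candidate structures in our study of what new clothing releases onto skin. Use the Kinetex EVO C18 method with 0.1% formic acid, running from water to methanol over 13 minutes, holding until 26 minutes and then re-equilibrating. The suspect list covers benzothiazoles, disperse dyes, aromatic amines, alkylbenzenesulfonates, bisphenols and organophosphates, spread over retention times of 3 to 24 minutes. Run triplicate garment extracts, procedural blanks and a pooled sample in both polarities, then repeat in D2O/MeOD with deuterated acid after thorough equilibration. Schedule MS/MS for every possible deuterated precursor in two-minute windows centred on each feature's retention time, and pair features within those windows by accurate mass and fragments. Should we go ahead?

The pairing depends on each compound staying within a minute of its original retention time when the solvents change. During the gradient, methanol rises by nearly eight percentage points a minute, so a 10% change in retention factor should move a peak by only about ten seconds. Weak bases may shift further, but deuteration moves their pKa and the buffering acid's in the same direction, so I expect most to stay inside their windows.

The hold is different. A compound eluting at 24 minutes has spent roughly ten minutes in constant solvent, where the same 10% change costs about a minute. I also wonder what stays on C18 that long in pure methanol. The alkylbenzenesulfonates are my main suspects, because the EVO surface can carry some positive charge in acid, and formic acid supplies few ions to displace them. That retention depends on ionization equilibria that could change by well over 10% in MeOD. I cannot predict the size or direction confidently, but late peaks risk missing their MS/MS windows or even outlasting the hold. They would then look absent, or be paired with a neighbouring isomer, and triplicates would simply repeat the error.

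The exchange itself concerns me less. Hydrogens on oxygen and nitrogen generally exchange within seconds, and a few microlitres of ordinary extract are swamped by the eluent. Residual hydrogen should leave a readable isotope pattern for compounds with so few sites, while the blanks cover laboratory contamination.

I would go ahead, but first inject the pooled sample in the deuterated system in unscheduled full scan, once per polarity, with the hold extended to about 40 minutes. I would locate the late features by accurate mass and homologue order, then set their MS/MS windows, pairing times and the final hold length from where they actually elute.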